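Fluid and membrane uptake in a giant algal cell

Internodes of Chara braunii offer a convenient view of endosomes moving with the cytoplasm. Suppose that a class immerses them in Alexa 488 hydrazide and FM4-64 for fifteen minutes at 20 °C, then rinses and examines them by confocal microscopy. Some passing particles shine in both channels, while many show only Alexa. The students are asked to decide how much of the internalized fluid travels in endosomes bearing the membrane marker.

These images may understate shared transport, because the wall can let one dye reach the membrane before the other. Instead, hold prechilled cells on ice for 45 minutes with both 2 mM Alexa and 10 µM FM4-64. Vesicle formation stops while the dyes soak through. After an ice-cold wash and 40 minutes at room temperature, calculate the proportion of Alexa-positive particles containing FM4-64. Expect the great majority to contain it. Since the evidence is slender, include warm-loaded cells with a matching chase, and treat a mismatch confined to them as a probable staining or detection effect.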